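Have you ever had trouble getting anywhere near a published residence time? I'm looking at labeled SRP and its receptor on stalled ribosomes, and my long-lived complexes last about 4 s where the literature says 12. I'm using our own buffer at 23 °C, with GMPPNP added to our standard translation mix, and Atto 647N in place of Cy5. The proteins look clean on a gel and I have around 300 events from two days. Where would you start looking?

I'd start with the GTP in your translation mix. SRP and its receptor each bind a nucleotide, so competing GTP can give complexes that still hydrolyze and fall apart early. Threefold gaps between labs aren't unusual, and 300 events should be enough to rule out counting noise.

1. Remove the GTP. Pellet or gel-filter the stalled ribosomes, or wash them thoroughly if tethered, then add both proteins with only fresh GMPPNP at the published concentration. A longer lifetime would point to the mix. Even complexes that start with GMPPNP could end early if it exchanges for GTP, though that is uncertain for SRP. If GTP has to stay, try three GMPPNP:GTP ratios at constant total nucleotide and see whether the slow lifetime changes, or only its share.
2. Check bleaching and blinking in the same session by halving the laser power. If the lifetime rises, improve the oxygen scavenging, add Trolox and correct for bleaching. Atto 647N is usually photostable, but your other dye, if there is one, may be limiting.
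3. Match the paper's buffer and temperature, especially free magnesium, salt and any detergent. Check that the signal sequence and nascent chain length match too, since both affect stability.
4. Compare analyses. Splitting events at brief dark frames, or fitting one exponential to two populations, can shorten the result considerably. You can check this on your existing data today.

If the gap survives all that, label a batch with Cy5, because Atto 647N is hydrophobic and can alter binding. Run a GTPase assay on the pair as well, since a clean gel doesn't establish activity.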